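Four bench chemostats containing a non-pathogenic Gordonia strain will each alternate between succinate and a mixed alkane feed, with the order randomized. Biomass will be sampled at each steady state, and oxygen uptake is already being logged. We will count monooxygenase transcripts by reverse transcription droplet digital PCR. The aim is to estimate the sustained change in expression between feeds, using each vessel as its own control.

**Sample preparation.** Digital PCR cannot count molecules that remain inside cells or are broken within the target region, so extraction matters as much as it does for qPCR. Each drained pellet of about 10 mg will receive 100 µL of 40 mg/mL lysozyme and spend one hour at 37 °C with no detergent present. Kit lysis buffer, silica column purification and DNase treatment will follow.

**Rationale.** Excess lysozyme opens Gordonia consistently despite its mycolic acid coat. We exclude steel bead milling, and TRIzol extraction of the digest, because both usually fail to deliver intact RNA.

**Acceptance.** Samples must show separate, unsmeared 23S and 16S bands, A260/280 above 1.8, A260/230 of at least 2.0, and negligible signal without reverse transcriptase.

**Estimation.** We will normalize Poisson-corrected counts to validated reference transcripts and report the mean within-vessel log ratio with its confidence interval.

**Limitations.** Performance may vary between kits, and expression could shift during the warm hour. We will first try our kit on both feeds and compare against biomass stabilized on collection.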